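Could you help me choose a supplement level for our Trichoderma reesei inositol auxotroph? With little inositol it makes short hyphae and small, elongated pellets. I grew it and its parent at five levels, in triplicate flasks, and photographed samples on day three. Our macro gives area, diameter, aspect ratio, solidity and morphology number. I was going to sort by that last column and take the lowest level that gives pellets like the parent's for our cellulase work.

Base the choice on the separate measurements, because that column can miss real improvement. Morphology number behaves like (solidity/aspect ratio)^1.5. If inositol brings back long hyphae in scattered tufts, solidity falls just as the pellets round up, leaving the score almost unchanged.

1. Graph each measurement against inositol for both strains. Add pelleted percentage, which is 100 × pellet area/total fungal area, taking care that mats are not counted as pellets.
2. Work out the gaps from the parent at each level and compare adjacent levels, with intervals based on flasks.
3. Examine pellet margins wherever solidity drifts away from the parent. Distinguish healthy outgrowth from breakage or tracing errors before penalising that level.
4. Rank on the gaps in diameter, aspect ratio and pelleted percentage, adding solidity only if the images show it following recovery. Take the lowest level among those tied for best, and note any remaining defect.
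5. Confirm the order using young hyphal length and length per branch on agar.

The tuft explanation comes from limited visual evidence in Aspergillus niger, so step 3 is also your check that it holds in Trichoderma.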